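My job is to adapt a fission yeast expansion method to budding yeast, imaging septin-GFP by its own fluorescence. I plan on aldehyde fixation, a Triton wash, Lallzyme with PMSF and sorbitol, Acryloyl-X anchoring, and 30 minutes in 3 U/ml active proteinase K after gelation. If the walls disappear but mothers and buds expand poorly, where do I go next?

The borrowed method uses as little protease as possible, and my version silences another source of it earlier on. A minimum established with an impure reagent can depend on the impurity, so it may stop being sufficient once that contribution is gone.

In fission yeast, inhibiting Lallzyme's weak protease spoils expansion at this proteinase K dose, probably because the two enzymes share the homogenization. For budding yeast that is only a suspicion. If it holds, though, I would wrongly decide that this species needs harsh digestion, and might give up GFP signal to provide it.

I'll split one fixed culture and run Lallzyme with and without PMSF, holding proteinase K constant. In both halves I'll borrow the measures that preserve fluorescence in fission yeast: no detergent before wall digestion, and 0.05% fresh glutathione in the gel. If the inhibitor is responsible, cells and nuclei should expand further and more evenly without it, and I'll leave it out for good. If both halves stay small, I'll titrate proteinase K with Lallzyme uninhibited.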